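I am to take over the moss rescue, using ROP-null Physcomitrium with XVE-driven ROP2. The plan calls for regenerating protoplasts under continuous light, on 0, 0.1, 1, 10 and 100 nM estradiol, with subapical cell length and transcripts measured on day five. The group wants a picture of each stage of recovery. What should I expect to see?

These steps are tenfold, and I don't know how wide the response is. Any progression narrower than one step will show up as a jump, however many stages it contains.

ROP2 rescue can be that narrow, though nobody knows why. If our line is similarly sensitive, I should get stubby cells at 0.1 nM and nearly normal growth from 1 nM upwards. I would miss the onset of tip growth and of caulonemata, which can be just a doubling apart, and might think they return together.

I'll crowd the doses below 1 nM instead: 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Our insertion could need far more, so I'll add 5 nM and 1 µM before writing "plateau" or "no rescue". If 1 µM improves expression or growth, I'll titrate between 1 nM and 1 µM. I'll define the stages under the microscope, because RT-qPCR may barely register the low doses.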